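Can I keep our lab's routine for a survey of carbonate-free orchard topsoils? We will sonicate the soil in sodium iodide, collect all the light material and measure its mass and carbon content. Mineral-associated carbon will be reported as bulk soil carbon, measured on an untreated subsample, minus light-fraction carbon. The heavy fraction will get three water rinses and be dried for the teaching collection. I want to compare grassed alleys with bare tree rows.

Density separation data arise by dividing soil into material that floats and material that sinks, both wet with salt solution. Often each is then weighed and analysed for carbon. In that arrangement, rinsing the heavy fraction matters: three washes remove about a tenth of a topsoil's total organic carbon, from almost none to a fifth. Anyone measuring that fraction for a budget should assay the reagent, leave the fraction unwashed and use its mass with the salt included.

Your estimate uses no measurement of the heavy fraction. The bulk value comes from untreated soil, and the light material is collected before the heavy fraction is rinsed. Whatever leaves in those rinses cannot change either number.

The work runs as follows.

1. Homogenise each soil and measure carbon in an untreated subsample, expressed per gram of dry soil.
2. Record the dry mass of the portion to be separated.
3. Sonicate and separate it, keeping the liquid, density and energy the same for alleys and rows. Stay with iodide throughout, because polytungstate divides carbon between the pools differently at the same energy.
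4. Collect all the light material, prepare it as usual, and measure its dry mass and carbon concentration.
5. Calculate light-fraction carbon as concentration × fraction mass ÷ starting dry soil mass.
6. Subtract that from bulk carbon in the same units, and compare the results between alleys and rows.
7. Rinse, dry and store the heavy fraction.

In your report, say that mineral-associated carbon was obtained by difference. It therefore includes any carbon not captured in the light fraction, such as carbon dissolved in the separation liquid, and it provides no independent recovery figure. Both points hold whether or not you rinse the heavy material.

Leaving salt in the teaching specimens would do nothing for your estimate, so keep your routine, including the three rinses.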